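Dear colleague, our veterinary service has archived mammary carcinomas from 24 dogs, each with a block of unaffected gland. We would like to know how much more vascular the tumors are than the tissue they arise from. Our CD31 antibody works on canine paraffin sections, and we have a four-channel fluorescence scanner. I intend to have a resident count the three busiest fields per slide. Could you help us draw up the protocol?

First establish whether CD31 finds the capillaries in your unaffected glands. In human breast, most normal lobular capillaries can be CD36-positive yet show neither CD31 nor von Willebrand factor, while carcinoma vessels show CD31 and mostly lack CD36. CD31 alone can thus shrink the baseline and overstate the tumor's gain. Even the human reports are mixed, so treat this as something to test in dogs.

1. Begin with a few pairs and a CD36 antibody validated for canine tissue. Image CD36, CD31, vimentin, and nuclei on the same section.
2. Define positivity using slides without primary antibody, and optimize the CD31 dilution on lobular capillaries.
3. Replace the busiest-field rule with anatomical sampling, since CD31 hotspots may steer you away from capillary beds. Measure intralobular, interlobular, and tumor stroma individually.
4. Remove adipocytes by shape, and use vimentin to help distinguish endothelium from CD31-positive plasma cells.
5. Give most of your effort to identifying the CD36-only structures. Seek single-file erythrocytes, junctions with CD31-positive vessels, and, in an additional panel, a laminin sheath. Include a macrophage marker, because the rarity of CD36 on human breast macrophages may not carry over.
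6. If they prove vascular, stain the whole series and have the resident score each vessel once as CD36-only, CD31-only, or double-positive. Pericytes belong to the vessel they surround. Keep both markers, since CD36 alone could miss tumor vessels.
7. Divide the sum by the area sampled. Give the three proportions too, as phenotype may change while density stays constant.
8. Find m, the CD36-only share of all vessels, for each tissue. The factor (1 − m in tumor) / (1 − m in normal) tells you how far CD31 alone would inflate your comparison. Repeat this at several reasonable thresholds.

If m stays near zero in both tissues, CD36 adds little to your canine assay.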